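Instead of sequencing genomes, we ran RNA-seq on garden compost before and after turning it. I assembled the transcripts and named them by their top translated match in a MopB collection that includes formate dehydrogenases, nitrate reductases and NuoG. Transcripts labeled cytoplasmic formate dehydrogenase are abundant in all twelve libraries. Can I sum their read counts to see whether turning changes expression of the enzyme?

Summing now could credit formate dehydrogenase with reads from complex I. Its NuoG subunit has the same fold without the catalytic cofactor, and top-match naming can confuse them in transcripts just as in genomes, even with NuoG in the collection. A shift in respiration could then look like a shift in formate metabolism.

Translate each candidate across its full coding region, retaining any selenocysteine position. Put every one, regardless of score or abundance, into an alignment with characterized formate dehydrogenases and NuoG proteins. Map the metal ligand from a solved enzyme structure, taking care to pass over the iron-sulfur cysteines.

That column decides what you count. Keep transcripts encoding cysteine or selenocysteine there, and drop those that align well but encode neither. Partial transcripts that miss the site, and uncertain alignments, stay unresolved. Check the groups on a tree and inspect cotranscribed genes where the assembly allows.

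Compare normalized counts for the kept transcripts, repeat with the unresolved group added, and state what fraction you dropped. Expression still does not demonstrate activity or show which way the reaction runs.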